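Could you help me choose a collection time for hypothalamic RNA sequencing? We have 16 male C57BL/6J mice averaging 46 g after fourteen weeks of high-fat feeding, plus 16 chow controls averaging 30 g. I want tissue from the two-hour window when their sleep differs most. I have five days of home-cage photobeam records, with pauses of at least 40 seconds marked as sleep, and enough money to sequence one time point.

Choose the window from EEG/EMG recordings in a matched set of obese and control mice before you collect any tissue. Photobeam scoring can flatten the very difference you want to locate. Obese mice typically sleep an extra hour or two daily, yet can look like controls under a 40-second rule. Rescoring at 20, 30 or 50 seconds will not rescue the choice.

1. Match the EEG animals for age, diet duration and housing, and confirm that recording leaves their weight gain intact.
2. Calculate EEG sleep per mouse in two-hour bins across several days. Subtract the control mean from the obese mean in each bin.
3. Select a window where that difference is large and repeats across days. The dark phase is the likeliest place to find it.
4. Plot your existing counts in the same bins and by light phase, labeled as locomotor activity. The largest activity gap need not mark the largest sleep gap, because diet can affect the two separately.

If EEG is out of reach, sample at the largest activity difference and frame the sequencing study around activity, leaving sleep unresolved.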